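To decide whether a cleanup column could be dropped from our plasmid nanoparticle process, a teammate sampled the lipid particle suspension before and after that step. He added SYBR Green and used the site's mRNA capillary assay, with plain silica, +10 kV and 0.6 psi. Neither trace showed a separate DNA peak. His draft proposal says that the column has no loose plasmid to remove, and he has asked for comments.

Keep the column until both samples have been rerun with **suppressed electroosmotic flow at −10 kV and 0.6 psi forward pressure**. Positive polarity separates free mRNA but buries free plasmid under the stained particles. A separate peak could therefore be missing whether or not the column is needed.

Condition the capillary with dynamic neutral coating for one minute, omitting NaOH, and run in 25 mM Tris, pH 8.0, plus 1:10,000 SYBR Green. Loose DNA should now lead the particles by a clear margin.

At each process stage, measure the leading peak in intact material and in material disrupted before staining. For disruption, allow ten minutes at room temperature in enough propanol (10–50%) to reach maximal release. Use matrix-matched standards and dilution corrections to calculate percent free as 100 × free / total. Raw area shares mislead because particles shield their contents.

Consider dropping the column only if the upstream sample meets your specification. The assay is not fully validated, so first show that you can recover a plasmid spike at that limit.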